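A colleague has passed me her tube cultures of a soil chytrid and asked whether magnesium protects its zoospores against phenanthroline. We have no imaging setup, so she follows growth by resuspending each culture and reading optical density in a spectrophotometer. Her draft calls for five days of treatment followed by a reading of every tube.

Turbidity mostly tracks biomass, so it won't separate dead spores from spores that magnesium has kept alive without growth. Two equally clear tubes could hold very different numbers of survivors. I need to let those survivors multiply.

I'll keep her day 5 reading, then gently centrifuge all the cultures, resuspend them in equal volumes of unsupplemented broth, and read them again around day 9. Phenanthroline-only tubes must go through the same spin, or pellet losses and spontaneous recovery would confound the comparison.

Three independent harvests will each supply duplicate tubes of solvent, 20 mM MgCl₂, chelator, and both together from the start. On each date, I'll calculate blank-corrected density with both compounds minus that with chelator alone. A positive difference arising only in fresh broth would mean magnesium preserved recovery. Cell-free tubes will help flag cloudiness from precipitate.

I'm borrowing this timing from limited work in plates, so I'll pilot it across chelator doses. If nothing returns, I'll shorten the treatment. Whatever happens, I can't name an enzyme target from rescue alone.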